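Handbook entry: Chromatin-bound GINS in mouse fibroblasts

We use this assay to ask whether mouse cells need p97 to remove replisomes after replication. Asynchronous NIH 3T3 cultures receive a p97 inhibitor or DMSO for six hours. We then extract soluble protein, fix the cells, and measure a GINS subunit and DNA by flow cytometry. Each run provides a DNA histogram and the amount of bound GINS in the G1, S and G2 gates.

Before interpreting extra GINS, establish whether the cells advanced during treatment. Six hours of p97 inhibition appears to stall all phases together, so the histogram can keep its shape while cells barely move. Stalled forks hold GINS too. The evidence for this arrest comes from human lines and is indirect outside S phase, so test our fibroblasts at the working dose.

1. **Label parallel dishes before adding any drug.** Start with 10 µM EdU for 20–30 minutes. This timing matters most, because it marks a cohort whose starting point you know.
2. **Harvest one dish immediately.** It supplies the baseline for all later movement.
3. **Wash the others and add inhibitor or DMSO.** Washing keeps cells that enter S phase later out of the cohort.
4. **Harvest at three hours, at six hours, and when controls finish S phase.** Find that last time in a pilot. Several harvests help separate slow progress from a standstill.
5. **Stain for EdU, DNA and phospho-histone H3.** These identify the cohort, its progress and the mitotic cells.
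6. **Calculate the position of undivided EdU-positive cells.** Use (mean DNA signal − G1 peak)/(G2 peak − G1 peak), which should climb from about 0.5 towards 1 in DMSO. Compare the rise between conditions. Also count labelled cells at 4N or back in G1, since divided cells have left the calculation.
7. **Compare mitotic fractions, and give separate dishes a final EdU pulse.** Expect mitosis and synthesis to fall in arrested cultures. The final pulse alone cannot show the distance covered.

If controls moved, treated cells kept pace and synthesis is normal, extra GINS in G2 supports failed unloading. If treated cells lagged, record the signal as a possible mixture of stalled and terminated replisomes, even at equal DNA content. Confirm with LRR1 or UBXN7 depletion, checking that EdU incorporation stays normal.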